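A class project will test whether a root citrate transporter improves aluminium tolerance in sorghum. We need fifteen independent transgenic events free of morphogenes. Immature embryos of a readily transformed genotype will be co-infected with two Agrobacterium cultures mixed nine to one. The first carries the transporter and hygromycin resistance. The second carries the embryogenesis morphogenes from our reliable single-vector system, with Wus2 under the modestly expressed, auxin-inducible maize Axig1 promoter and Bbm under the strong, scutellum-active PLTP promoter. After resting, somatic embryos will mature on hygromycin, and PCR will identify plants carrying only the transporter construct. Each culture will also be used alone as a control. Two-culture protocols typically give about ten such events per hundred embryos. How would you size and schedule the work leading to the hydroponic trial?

At ten events per hundred, 150 embryos would give fifteen, and 300 would allow for losses. Before using that rate, though, let's see whether this mixture can do what those protocols do.

Could the nine to one ratio starve the tissue of morphogenes? Keeping them scarce is intentional, since most transporter cells should escape them. Could both constructs integrate together? Sometimes, but PCR will remove those plants, and hygromycin should remove most that lack the transporter.

The harder question is what makes a cell carrying only the transporter form an embryo. It needs a signal from a neighbour. From what I know of these proteins, Wus2 can move between cells, whereas Bbm acts mainly where it is made. As I understand them, two-culture systems rely on strong Wus2 expression to stimulate the surrounding tissue. Your helper expresses the mobile factor modestly and the local factor strongly. That suits a single vector, where the producing cell is meant to become the embryo, but it may do little for neighbours. Auxin in the medium will induce Axig1, though I would not count on it matching PLTP.

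So the likely embryos are those containing the morphogenes, which then either die on hygromycin or carry both constructs and fail your screen. The amenable genotype might supply some unaided events, but going straight from resting to maturation leaves little opportunity for callus growth. Nor would the controls reassure me, because the helper alone could produce abundant embryos without helping any neighbouring cell.

I think a yield well below ten per hundred is likely, although I cannot give a reliable figure. I would therefore spend the first month or two obtaining or building a helper with Wus2 under PLTP. Pilot it on 100 embryos alongside your planned controls, counting independent morphogene-free plants at about three months. If the rate approaches ten percent, infect another 200 from staggered donor sowings, scaling up if it falls short. Allowing for regeneration and seed set, book the hydroponic trial on progeny about a year out.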